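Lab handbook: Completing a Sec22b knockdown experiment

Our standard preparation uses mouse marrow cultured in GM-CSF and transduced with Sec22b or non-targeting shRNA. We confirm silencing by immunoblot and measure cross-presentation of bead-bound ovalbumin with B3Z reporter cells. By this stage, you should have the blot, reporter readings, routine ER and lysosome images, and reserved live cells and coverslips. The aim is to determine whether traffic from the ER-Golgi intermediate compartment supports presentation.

Complete steps 1 to 3 before assigning a mechanism, because they matter most.

1. Stain for Sec22b with insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Their storage endosomes may be almost gone in cultures that pass routine imaging. Lack of IRAP alone makes phagosomes mature early and lowers cross-presentation, so its effects could be wrongly credited to ER traffic.

2. Record a minimum of ten confocal planes per stack. Keep pixels unsaturated and settings identical across groups so that intensities are comparable.

3. Plot mean IRAP and syntaxin 6 against Sec22b, cell by cell. This exploits the range of silencing that a blot averages away. Depletion gives strong positive correlations. Two normal markers make it an unlikely explanation.

4. Analyse control stains the same way. LAMP1 or TAP1 should be constant, while the Golgi marker GM130 may climb as Sec22b falls. Include EEA1 when there is room, since its weak response demonstrates selectivity.

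5. Make sum projections of syntaxin 6, which also labels the trans-Golgi network. Calculate (outside integrated density / outside area) / (inside integrated density / inside area), using the Golgi as the boundary. Compare groups, because a shifted ratio indicates altered distribution, whereas uniform loss preserves it.

6. If endosomes are depleted, run a 20-minute ovalbumin bead pulse with zero and 40-minute chases. Read LAMP1, Rab7 and residual ovalbumin on isolated phagosomes by cytometry, since whole-cell LAMP1 cannot report maturation. Early marker arrival and rapid antigen disappearance match IRAP deficiency.

7. Assess ER delivery independently with phagosomal calnexin or TAP, preferably including IRAP-knockout cells. Do not substitute an inhibitor, which reduces presentation with no detectable maturation change. The enzyme's roles are separable, as inactive IRAP restores endosomes but not presentation.

8. Restore both endosomes and presentation with shRNA-resistant Sec22b, or confirm by knockout. The underlying imaging evidence relies on one unrescued hairpin with reported off-target activity. Record IRAP loss as a possible contributor, since its causal role here is unproven.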